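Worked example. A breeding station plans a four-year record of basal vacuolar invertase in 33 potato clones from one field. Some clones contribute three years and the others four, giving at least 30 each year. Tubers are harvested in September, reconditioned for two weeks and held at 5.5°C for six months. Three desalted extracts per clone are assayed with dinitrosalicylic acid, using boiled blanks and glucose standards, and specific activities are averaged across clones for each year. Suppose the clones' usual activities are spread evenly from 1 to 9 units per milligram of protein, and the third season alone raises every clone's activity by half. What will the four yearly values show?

I start with the full panel. Activities spread evenly from 1 to 9 units per milligram average 5, and raising each by half gives a range of 1.5 to 13.5 with a mean of 7.5. The seasonal signal is therefore 2.5 units per milligram.

My first concern is that the panel changes between years. With a ninefold spread among clones, could absences imitate or hide that signal? At most three of the 33 are missing in any year. Even spacing puts the clones 0.25 apart, so losing the top three, at 8.5, 8.75 and 9, leaves a mean of about 4.6, and losing the bottom three leaves about 5.4. In the third season, the same extremes give about 6.9 and 8.1. The lowest possible third-year mean still exceeds the highest ordinary mean by more than 1.5. Absences unrelated to activity would typically move a mean by only roughly 0.1 to 0.2, so the changing membership is too small to matter.

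Next I wonder whether the assay could flatten the rise. The most active extracts might deplete their sucrose or give more color than the standards cover. Yet even a hard ceiling at 9 units per milligram would leave the third-year mean at roughly 6.6, and ordinary practice with excess sucrose and readings within the standard curve avoids that compression. Cold storage does build up reducing sugars that react with dinitrosalicylic acid, but desalting removes most of them and the boiled blanks account for the remainder.

I therefore expect yearly values of about 5, 5, 7.5 and 5 units per milligram of protein. The third season will stand out as a rise of about 50%, with missing clones shifting the ordinary years by no more than about 0.4 and the third by no more than about 0.6.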